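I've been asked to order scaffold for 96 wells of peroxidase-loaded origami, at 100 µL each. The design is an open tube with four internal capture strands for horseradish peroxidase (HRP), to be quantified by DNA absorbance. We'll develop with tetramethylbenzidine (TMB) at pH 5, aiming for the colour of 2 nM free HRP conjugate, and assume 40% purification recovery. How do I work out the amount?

The target is an activity, but I'm buying structures, and I have no exchange rate between them. Any shell may go unfilled, and its interior might change how readily substrate reacts. Ordering for 2 nM tubes could therefore leave me with enough for only a few readable wells.

At pH 5, even four-strand tubes can have a fivefold lower rate than free conjugate with o-phenylenediamine, and lose more with TMB, at unknown occupancy. Other labs find the opposite, with well-loaded closed cages reaching 9–10 times free turnover with ABTS at pH 7.5. Which difference matters is untested.

I'll make small, independent loadings first, and try 0.2–80 nM in our TMB mixture against 2 nM conjugate plus non-capturing origami. Dividing the initial rate per mole of tubes by that of conjugate gives r, and I'll need 2/r nM.

If purchasing can't wait, 20–40 nM is an unmeasured allowance. At 40 nM, the plate takes 384 pmol, or 960 pmol of scaffold before pilots and repeats. I'll still measure r before fixing the working concentration.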